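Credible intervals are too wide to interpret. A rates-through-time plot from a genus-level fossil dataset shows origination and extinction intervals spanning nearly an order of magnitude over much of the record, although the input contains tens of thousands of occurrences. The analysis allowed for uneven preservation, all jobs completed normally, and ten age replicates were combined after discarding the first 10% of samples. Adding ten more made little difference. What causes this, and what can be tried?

The likeliest cause is poor mixing, which is common with this much data and is not ruled out by jobs finishing normally. Extra replicates sample dating uncertainty more fully but don't shrink it. Plot each replicate separately, including its preservation rates, and run two independent chains on one of them to distinguish these possibilities.

1. If chains on identical data disagree, drift or have effective sample sizes below 200, they haven't converged. Run several times longer and choose burn-in from the traces, since 10% may be too little. If that is too slow, estimate origination and extinction times in taxonomic subsets, then fit rates to the combined times. If you used PyRate's Gibbs sampler with gamma heterogeneity (-mG), even long chains can look stable at very different preservation rates, so pooling may widen the bands. In that case, rerun without -mG, noting that this ignores preservation differences among lineages, or keep it and use Metropolis-Hastings on subsets.

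2. If chains on identical data agree, and replicates are individually narrow but disagree, dating is the limit. Refine the ages, or test excluding occurrences with ranges above about 10 to 15 Myr.

3. If every converged replicate is wide, there is too little information per interval. Count occurrences per genus and events per bin, because a few common genera can supply most records. Merge sparse preservation bins, and try fixed rate shifts at stage or epoch boundaries.

Test changes on two or three replicates before rerunning everything. If the bands remain wide, report rates over longer intervals and the posterior probability of a difference between them, which can be decisive even when the bands overlap.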